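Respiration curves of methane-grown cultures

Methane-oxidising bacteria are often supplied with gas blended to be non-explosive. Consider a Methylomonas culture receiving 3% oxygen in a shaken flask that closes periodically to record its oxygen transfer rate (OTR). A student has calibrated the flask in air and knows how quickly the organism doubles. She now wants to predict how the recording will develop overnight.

Her prediction should rise exponentially, then ease into its plateau over hours. In OTR = kLa × (C* − C), kLa is the transfer coefficient, C is dissolved oxygen and C* is its saturation value. Air keeps C* almost constant and typically gives a sharp corner. At 3%, headspace oxygen, and hence C*, falls appreciably during closures and with increasing respiration. This is a likely, though unproven, contributor to rounding. She should scale the air ceiling by 3/21, approach it gradually and, since evidence remains limited, compare her sketch with a pilot run.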